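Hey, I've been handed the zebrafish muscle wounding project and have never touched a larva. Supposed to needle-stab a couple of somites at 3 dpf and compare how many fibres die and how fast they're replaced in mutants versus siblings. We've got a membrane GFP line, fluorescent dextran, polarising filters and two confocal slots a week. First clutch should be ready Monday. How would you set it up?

I'd follow individual larvae by birefringence and save the confocal for counting fibres. Use Monday's clutch for practice.

- Anaesthetise in 0.016% buffered tricaine and stab two dorsal somites above the vent with a glass needle, avoiding the notochord.
- Keep larvae singly at 28.5°C, aiming for 15 to 20 per genotype, plus unwounded controls.
- Image between crossed polarisers before wounding, just after, and daily, keeping orientation constant. Normalise recovery to initial wound size.
- Book the confocal for roughly 4 and 48 hours after wounding, counting broken, retracted fibres and then thin new ones.
- Dextran also enters leaky fibres that survive, so confirm death by GFP morphology.

Score blind, genotype afterwards and repeat across three clutches. Check your animal approval before going beyond 5 dpf.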